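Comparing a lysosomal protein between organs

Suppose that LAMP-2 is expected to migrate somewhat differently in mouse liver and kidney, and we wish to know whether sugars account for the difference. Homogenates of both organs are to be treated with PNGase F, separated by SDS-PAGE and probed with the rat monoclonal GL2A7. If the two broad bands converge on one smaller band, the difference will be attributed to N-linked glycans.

This design requires that LAMP-2 remain detectable after digestion. In mouse fibroblast lysates, the GL2A7 signal disappears after PNGase F, leaving nothing at the expected core position of 40-50 kDa. An empty lane reveals neither size nor abundance, and does not show that digestion was complete. Laboratories differ in their results, and organs may behave differently from fibroblasts, so a preliminary check is needed.

Divide a homogenate from each organ in two. Denature and incubate both portions identically, adding enzyme to only one. Probe each pair with GL2A7 and with a LAMP-1 antibody that tolerates digestion, such as C54H11.

The check is interpretable only when the enzyme-free portion gives a signal and digested LAMP-1 appears at a lower mass. Correct any failure of these controls first. A core-sized GL2A7 band then clears the antibody for use. Where only the digested LAMP-2 signal is missing, try an antibody validated on deglycosylated mouse LAMP-2, preferably against the cytoplasmic tail of the relevant isoform. Compare the organs only with an antibody that gives a visible digested band in both.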